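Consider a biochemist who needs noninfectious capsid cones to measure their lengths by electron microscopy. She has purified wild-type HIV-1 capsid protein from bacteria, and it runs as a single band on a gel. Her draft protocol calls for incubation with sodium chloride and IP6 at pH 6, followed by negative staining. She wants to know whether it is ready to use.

Conditions like these cause trouble when the capsid protein comes from HIV-2. That protein generally will not assemble in NaCl, even at 3 M with IP6, although 1 M glutamate works within minutes. It also needs pH 7.0 for cones and tubes, since acid yields predominantly spheres. Laboratories do not fully agree on this, so anyone handling HIV-2 protein should compare the two salts directly.

Here the protein comes from HIV-1, for which chloride, IP6 and pH 6 are established conditions for cones. She should proceed as drafted. Glutamate is unnecessary and could alter the shapes she intends to measure.

She adds the protein last, incubates at 37 °C, and follows absorbance at 350 nm against a blank without protein. She then places 3.5 µL of the unspun reaction on a grid for 90 seconds before washing and staining with 2% uranyl acetate. After confirming that the particles are ordered, she measures at least 50 cones from several regions to allow for patchy deposition.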